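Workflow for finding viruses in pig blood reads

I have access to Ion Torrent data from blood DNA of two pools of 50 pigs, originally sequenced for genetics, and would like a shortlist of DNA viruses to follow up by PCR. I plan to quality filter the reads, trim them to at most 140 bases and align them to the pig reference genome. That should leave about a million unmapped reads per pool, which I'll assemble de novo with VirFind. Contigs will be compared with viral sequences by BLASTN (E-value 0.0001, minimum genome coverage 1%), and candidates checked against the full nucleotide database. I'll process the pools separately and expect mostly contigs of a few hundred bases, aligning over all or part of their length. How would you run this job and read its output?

Each step shapes the shortlist. Blood DNA retains DNA viruses, although pooling dilutes them. Extraction columns and reagents can contribute viral-looking DNA, especially parvovirus-like and small circular sequences, but are unlikely sources of close matches to established pig viruses. Trimming removes poor Ion Torrent tails, and BLASTN tolerates the remaining homopolymer errors. Host subtraction leaves some pig repeats and endogenous retroviruses, which the full database search should expose.

Assembly could join unrelated reads, creating a chimeric bocavirus contig, for example. This is unlikely for short contigs with substantial overlaps, and a false join would still contain real viral reads, affecting primer placement more than detection.

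The coverage threshold needs careful application. One percent is about 50 bases of a parvovirus but well over a kilobase of a herpesvirus, so coverage should be summed across contigs and strong hits to large genomes inspected even below it.

The job can otherwise run as planned. Retain contigs whose best full-database match is viral, inspect the unmatched flanks of partial hits, and map reads back. Rank candidates by identity, distinct reads and genomic regions covered, then place PCR primers within well-supported viral segments, testing fresh extracts alongside extraction blanks. Hits identify candidates in a pool, without establishing prevalence or excluding undetected viruses.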